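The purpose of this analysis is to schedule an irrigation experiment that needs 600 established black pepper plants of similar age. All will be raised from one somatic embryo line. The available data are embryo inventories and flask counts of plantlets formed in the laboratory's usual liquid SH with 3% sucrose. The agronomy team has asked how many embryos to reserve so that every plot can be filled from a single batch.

Convert the embryos in hormone-free liquid SH with 3% glucose in place of sucrose, and size the batch on hardened survivors. Existing counts overstate supply, because sucrose gives weak taproots and roughly half the plantlets die even after charcoal rooting. Glucose gives thick taproots, with few losses expected after direct potting. The evidence is limited to controlled rooms and two varieties, so we will first follow three flasks per sugar through our own hardening conditions. The reserve will be 600 divided by the product of the measured conversion and survival fractions.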